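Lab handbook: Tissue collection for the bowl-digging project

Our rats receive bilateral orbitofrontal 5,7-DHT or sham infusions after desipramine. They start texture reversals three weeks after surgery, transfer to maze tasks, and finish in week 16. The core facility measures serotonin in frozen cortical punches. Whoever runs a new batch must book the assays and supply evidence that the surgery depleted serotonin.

1. Prepare extra lesioned and sham rats for collection in week 3, because this captures depletion, typically around 80%, as reversals start.
2. Allocate 16 × (SD/expected deficit)² + 1 rats to each extra group, plus spares, since verification rests on them. Express both quantities as percentages of sham.
3. Expect week 16 punches to match shams, because orbitofrontal serotonin can recover fully in about three months. That timing is approximate, so record what you find.
4. Never reject a rat for normal final serotonin, since successful lesions also end that way.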